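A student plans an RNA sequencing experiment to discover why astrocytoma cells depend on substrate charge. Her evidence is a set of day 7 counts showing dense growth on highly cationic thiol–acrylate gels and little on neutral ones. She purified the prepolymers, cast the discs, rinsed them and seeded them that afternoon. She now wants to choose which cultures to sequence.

What could mislead her sequencing comparison?

The dependence may be only apparent. Rinsed gels can inhibit colonization despite purified ingredients, probably through leachables, while high charge hides the inhibition. Expression differences could therefore reflect processing.

What should she do first?

She should dialyze cured discs of both formulations against water for several days, disinfect them, and seed them beside rinsed discs with and without matching disinfection. Evidence is limited, so her cells need this test.

How does that guide her choice?

If neutral gels catch up, charge is unnecessary. She should sequence cultures on dialyzed gels to study any remaining response to charge.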